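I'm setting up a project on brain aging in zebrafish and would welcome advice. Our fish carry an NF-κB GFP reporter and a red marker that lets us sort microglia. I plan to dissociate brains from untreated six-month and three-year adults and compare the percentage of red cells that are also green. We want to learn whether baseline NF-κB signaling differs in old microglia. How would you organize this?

Plan to collect RNA from the cells you count. Your percentage tells you how many cells in the red gate pass a green threshold, and that need not follow the population's average signaling. In one NF-κB GFP mouse line, marrow hematopoietic stem cells are less often GFP+ in old age, yet endogenous measures of basal signaling are higher. This is known for those mouse cells and can't be assumed for fish microglia, so test your reporter as follows.

1. Prepare fresh brains from both ages without any stimulation.
2. Sort all microglia, green or otherwise, and save the GFP+ percentage for each sample.
3. Measure several NF-κB target transcripts, including il6, in those sorted cells. Look at the overall pattern, because il6 answers to other regulators too.
4. Compare the age trend in the transcripts with the age trend in GFP.

If the two agree, present them together. If they run opposite ways, the percentage cannot carry your claim, and you should base your account of baseline signaling on the endogenous genes.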